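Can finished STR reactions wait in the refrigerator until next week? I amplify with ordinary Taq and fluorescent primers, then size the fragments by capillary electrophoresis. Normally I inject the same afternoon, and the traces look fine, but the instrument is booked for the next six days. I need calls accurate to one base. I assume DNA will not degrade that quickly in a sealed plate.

Freeze them at −20°C as soon as cycling ends, or add three volumes of formamide or EDTA to about 3 mM. Your fragments can actually get longer in the refrigerator, because leftover Taq can put another untemplated base after the usual A. The resulting peak sits one base above the allele and may eventually replace it, especially at room temperature. Extra enzyme or a longer final extension can make this worse. Not every assay does it, so check yours by comparing a fresh injection with refrigerated and frozen portions six days later.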